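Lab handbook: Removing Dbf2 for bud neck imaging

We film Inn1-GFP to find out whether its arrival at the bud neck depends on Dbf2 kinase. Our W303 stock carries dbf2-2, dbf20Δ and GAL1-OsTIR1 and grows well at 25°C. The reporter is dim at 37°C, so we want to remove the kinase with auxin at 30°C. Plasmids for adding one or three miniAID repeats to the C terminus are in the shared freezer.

1. Cross in CDC14-TAB6-1 before tagging, and sequence it. Dbf2-2 is already weak and has no Dbf20 backup, so either tag length kills this stock without auxin or galactose. The dominant allele restores growth by loosening nucleolar anchoring of Cdc14, which Dbf2 normally helps release.
2. Integrate 3×miniAID-kanMX, selecting on YPD with G418 at 25°C. Sequence dbf2-2, since recombination can remove its mutations.
3. Spot clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only with galactose plus auxin, showing that the bypass leaves the switch usable.
4. Freeze independent clones, noting whether wild-type CDC14 remains, so others can match the genotype.
5. Time imaging from a western blot series at 30°C, because stalled growth does not prove full depletion.
6. Put CDC14-TAB6-1 in every control and match the treatments, since Cdc14 itself alters phosphorylation. Follow budding, DNA content and lysis, because depleted cells can still rebud.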